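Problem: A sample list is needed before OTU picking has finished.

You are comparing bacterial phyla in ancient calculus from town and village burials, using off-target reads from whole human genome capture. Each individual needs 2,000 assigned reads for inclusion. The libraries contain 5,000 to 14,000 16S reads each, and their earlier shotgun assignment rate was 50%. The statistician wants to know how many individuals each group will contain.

Solution: Provisionally count only individuals with at least 8,000 16S reads. The shotgun rate implies that everyone qualifies, but capture can roughly halve OTU assignment, even with little human DNA and an undiminished 16S proportion. The cutoff is therefore 2,000 ÷ (0.50 shotgun rate × 0.5 capture factor).

That factor is only loosely established, so process a few libraries first and compare their captured and shotgun rates before fixing group sizes. Individuals who clear the threshold should still give representative phylum proportions when rarefied to equal assigned depth.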